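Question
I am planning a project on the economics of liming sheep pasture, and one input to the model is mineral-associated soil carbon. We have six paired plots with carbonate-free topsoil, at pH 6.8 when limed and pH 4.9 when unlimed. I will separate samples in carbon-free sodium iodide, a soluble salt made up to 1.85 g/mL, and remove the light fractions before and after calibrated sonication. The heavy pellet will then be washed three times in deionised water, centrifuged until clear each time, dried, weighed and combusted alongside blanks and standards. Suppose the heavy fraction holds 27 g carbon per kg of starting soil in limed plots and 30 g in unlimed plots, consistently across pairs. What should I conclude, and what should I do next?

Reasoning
The measured quantity is carbon remaining in a pellet after exposure to concentrated salt, sonication and three washes. The difference of 3 g/kg represents a field effect only if those steps treat both soils alike.

Several possible biases can be dismissed. Carbonate cannot contribute because the topsoil has none, and the medium adds no carbon. Residual salt would dilute the pellet's carbon concentration, but this cancels when pellet mass is used to express carbon per kilogram of starting soil. Loss of fine clay is largely prevented by centrifuging until clear. Incomplete aggregate disruption is possible, but calibration limits it, and stronger calcium aggregation would tend to leave extra carbon in the limed pellet, opposite to the result.

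A clear supernatant can still contain dissolved carbon, however, and here the soils could behave differently. From general soil chemistry, calcium bridges hold an appreciable share of organic matter on minerals near pH 6.8, whereas aluminium and iron bonding matters more at pH 4.9. Sodium iodide at this density supplies several moles of sodium per litre, enough to displace exchangeable calcium. Deionised water then lowers the ionic strength, favouring release of the organic matter that calcium held, especially at the higher pH. The acid soil's bonds should survive better.

The procedure could therefore strip more mineral-associated carbon from limed soil. An extra loss of about a tenth would explain the entire gap. It would recur in every pair, and combustion blanks and standards would not reveal it. A real decline through faster decomposition also remains plausible.

The result supports less recovered heavy-fraction carbon, but no liming penalty should enter the economic model yet. The next step is to fractionate all six pairs while retaining the iodide solutions and washes, measure their dissolved organic carbon with iodide-matched standards, and balance all fractions against whole-soil carbon. An excess of about 3 g/kg in the limed liquids would make extraction the likely explanation, although it would not prove that carbon's origin. Similar dissolved losses with good recovery would support a real decline.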